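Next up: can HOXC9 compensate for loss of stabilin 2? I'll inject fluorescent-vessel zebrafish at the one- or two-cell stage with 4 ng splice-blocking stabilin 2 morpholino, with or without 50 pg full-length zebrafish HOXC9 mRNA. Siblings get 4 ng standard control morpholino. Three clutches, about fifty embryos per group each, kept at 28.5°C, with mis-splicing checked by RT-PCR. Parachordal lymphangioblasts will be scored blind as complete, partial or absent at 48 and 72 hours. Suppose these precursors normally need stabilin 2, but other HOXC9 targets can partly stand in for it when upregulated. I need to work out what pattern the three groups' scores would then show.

The morpholino disrupts splicing of stabilin 2 pre-mRNA, including any extra transcript that HOXC9 induces. The injected HOXC9 mRNA is unaffected and is translated broadly over roughly the first day or two, allowing it to raise other targets as venous sprouting approaches.

Could that widespread expression itself disturb the vessels? Fifty picograms is a modest dose, and any damage would push scores towards partial or absent. It could shrink the rescue, but is very unlikely to imitate one by building correctly placed lymphangioblast strings.

I therefore expect a partial rescue. At 48 hours, controls should be mostly complete, morphants mostly partial or absent, and co-injected embryos in between, with more complete and fewer absent scores than morphants. By 72 hours, controls should be nearly all complete and both knockdown groups may catch up somewhat, with the order preserved. About 150 embryos per group should reveal a moderate shift repeated across clutches. RT-PCR should show similar mis-splicing in both knockdown groups, consistent with other targets doing the compensating.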